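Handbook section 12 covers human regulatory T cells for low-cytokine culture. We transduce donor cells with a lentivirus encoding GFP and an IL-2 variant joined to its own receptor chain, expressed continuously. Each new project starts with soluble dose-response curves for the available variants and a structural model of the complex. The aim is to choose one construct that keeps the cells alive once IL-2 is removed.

1. Clone weak, intermediate and potent variants. Once attached to its receptor, the best soluble ligand may barely signal, while a poor one supports growth. Evidence for this reversal is limited to one mouse system, so human cells need their own screen.
2. Pair each variant with several glycine-serine and receptor-derived linkers spanning the modeled gap, because the best linker depends on the ligand.
3. Remove IL-2 and measure phospho-STAT5 when expression first appears and around day three. Starved and fed controls set the scale, and GFP-negative neighbors reveal unwanted stimulation.
4. Rank by the GFP-positive fraction on withdrawal day five divided by that on day one. Confirm with Bcl-2 and dye dilution, since brief signaling does not guarantee survival.
5. For failures, examine Socs2 and Cish induction and surface versus total fusion protein before raising affinity. Tighter binding may not fix either feedback or receptor loss.
6. Verify responses to native IL-2 and related cytokines, and confine expression to regulatory cells, since autoreactive contaminants could benefit too.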